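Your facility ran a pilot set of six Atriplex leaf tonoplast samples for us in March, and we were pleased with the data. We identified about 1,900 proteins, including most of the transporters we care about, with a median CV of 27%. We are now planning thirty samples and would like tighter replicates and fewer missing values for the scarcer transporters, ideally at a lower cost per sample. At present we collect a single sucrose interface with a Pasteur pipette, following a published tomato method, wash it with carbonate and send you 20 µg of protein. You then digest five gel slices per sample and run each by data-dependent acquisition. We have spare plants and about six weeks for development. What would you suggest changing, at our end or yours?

The biggest gain should come at our end, by replacing the five gel slices with one digest and one data-independent acquisition (DIA) run per sample. That cuts 150 runs to 30 and usually reduces both missing values and variation. We would solubilize in 5% SDS without boiling, which aggregates transporters, and digest by S-Trap or SP3. Your 20 µg is ample.

At your end, interface collection is the likeliest variable step. Keep the gradient and carbonate wash, but fix the protein load, collected volume and wash time, and use one operator. Pool three or four plants per replicate, harvest at the same hour and spread treatments across preparation days. Halophyte tonoplast can be denser than a tomato method assumes. Yours may not be, but blot equal proportions of the interface, lower layers and pellet once for V-ATPase. If most lies deeper, locate it on a continuous gradient and set your steps either side.

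In the first two weeks, do that check, then make four parallel preps from one homogenate, plus a pooled sample of about 150 µg. Over the next two, we would digest the pool in triplicate and inject one digest repeatedly, separating preparation, digestion and instrument variation. That leaves a fortnight to fix the worst step. Please send your priority transporter list and any March leftovers for comparison.

A median CV below 20% with those transporters consistently quantified is a reasonable target. If some drop out, we would try a library from the fractionated pool, then targeted acquisition (PRM).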